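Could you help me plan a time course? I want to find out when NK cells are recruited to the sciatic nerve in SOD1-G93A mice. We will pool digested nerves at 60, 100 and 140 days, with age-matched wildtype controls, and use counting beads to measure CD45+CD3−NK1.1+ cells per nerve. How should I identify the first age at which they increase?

Events reach that gate whenever they give enough CD45 and NK1.1 signal and little CD3 signal, whatever their lineage. In symptomatic SOD1-G93A spinal cord at around 140 days, NK1.1-positive microglia and other myeloid cells are more common than in wildtype. That holds for one panel at minimum, though not every lab finds the same. For nerve and younger animals, it is a reason to test whether macrophages enter your gate.

Add F4/80, CX3CR1, CD11b and NKp46, with Fc block and a viability dye. Most importantly, display your live, single gated events against CD45, F4/80 and CX3CR1 at every age in both genotypes. A clean gate at 60 days cannot vouch for one at 140. Use NK1.1 fluorescence-minus-one and matched isotype tubes for background, and spleen for a positive signal.

If hardly any events are myeloid, they are not skewing your curve. If many are, try removing them and recalculating cells per nerve. CD11b alone is unsuitable for this because mature NK cells carry it.

Take as your onset the earliest age at which nonmyeloid, NKp46-confirmed cells exceed those in wildtype.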